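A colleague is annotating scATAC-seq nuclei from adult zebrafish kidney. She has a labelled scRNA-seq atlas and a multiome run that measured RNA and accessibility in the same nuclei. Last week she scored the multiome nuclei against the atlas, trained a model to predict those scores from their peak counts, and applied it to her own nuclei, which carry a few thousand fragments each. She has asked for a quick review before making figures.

Keep the multiome as the bridge, but rerun with gene activity scores. In both ATAC datasets, count fragments over each gene body plus 2 kb upstream, normalize identically, and retrain. Although the bridge makes shared features unnecessary, peaks can still give more wrong labels. Most go undetected in any one nucleus, and pooling by gene probably removes enough noise to outweigh losing distal enhancers. The evidence is limited to one human tissue, so hold out labelled zebrafish multiome nuclei, predict them from ATAC alone, and choose the input with lower mean per-type error.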